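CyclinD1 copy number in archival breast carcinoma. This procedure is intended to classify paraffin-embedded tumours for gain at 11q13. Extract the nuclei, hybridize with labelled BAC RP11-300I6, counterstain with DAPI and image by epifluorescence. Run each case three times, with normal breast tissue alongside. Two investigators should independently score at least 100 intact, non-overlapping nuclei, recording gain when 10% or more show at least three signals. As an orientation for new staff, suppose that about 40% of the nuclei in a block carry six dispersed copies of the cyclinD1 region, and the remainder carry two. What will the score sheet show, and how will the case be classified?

I'll start with the counts. Among 100 nuclei, about 40 carry six copies and 60 carry two, and I need only ten showing three or more signals. Because these are extracted, intact nuclei, I largely avoid the loss of copies caused by sectioning.

Could I miss enough signals to matter? If each copy is detected with a rough efficiency of 80 to 90%, a six-copy nucleus will typically show five or six spots, and at least 98% will show three or more. Spots roughly half a micrometre across, dispersed in a nucleus of about ten micrometres, will only occasionally merge, provided I focus through its depth. Extraction might favour stromal nuclei, but the abnormal fraction would have to fall from 40% to below 10%, which requires roughly a sixfold relative loss. That is unlikely with usable preparations.

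What about false extra spots? Background, split signals and replicated loci might put a few percent of normal nuclei at three or more, and the normal breast tissue will reveal that rate. This is small beside 40%, and would seldom produce five or six clean spots. A single probe also cannot distinguish regional gain from extra copies of chromosome 11. However, either raises the copy number at 11q13, which is what is being classified. A centromere 11 probe would be needed only to claim selective amplification.

I expect the sheet to show two populations: about 60 nuclei with two signals, or sometimes one, and about 40 with mostly five or six, sometimes four. Individual counts will generally find roughly 30 to 50% with at least three signals, while normal tissue stays below the cutoff. The case will be classified as having gain at 11q13, at about four times the threshold.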